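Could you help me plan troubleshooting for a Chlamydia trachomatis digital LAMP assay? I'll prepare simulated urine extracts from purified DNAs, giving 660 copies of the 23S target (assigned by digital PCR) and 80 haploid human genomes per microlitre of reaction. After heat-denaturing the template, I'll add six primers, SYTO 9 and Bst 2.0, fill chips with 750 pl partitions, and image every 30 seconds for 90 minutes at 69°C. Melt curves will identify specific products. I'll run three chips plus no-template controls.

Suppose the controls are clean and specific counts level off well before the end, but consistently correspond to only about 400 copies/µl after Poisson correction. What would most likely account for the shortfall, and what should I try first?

Let's put the numbers up. At 750 pl, 660 copies/µl gives about 0.5 copies per partition, so we expect 39% positives. We see about 26%, and the plateau tells us that waiting longer won't recover the rest.

Could human DNA be responsible? We have about 0.26 ng/µl, or 0.06 genome equivalents per partition. That is far too little to tie up primers or polymerase. To hide 40% of our targets, it would need to trigger widespread competing amplification, which we would see as abundant wrong-melt partitions. It is an unlikely cause.

We should also remember that denaturation can send the two strands into separate partitions. That raises counts, so it cannot explain the shortfall, although it could mean our per-strand efficiency is below the apparent 60%.

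The likeliest explanation is that some target molecules never initiate LAMP. Each needs several priming and displacement steps to form the first dumbbell, and 69°C is at the warm end for both primer annealing and Bst 2.0. We should first run the same template at about 63, 65, 67 and 69°C, comparing melt-confirmed plateau counts. If that doesn't help, we can adjust magnesium and inner primer concentrations, then try another polymerase or primer set.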